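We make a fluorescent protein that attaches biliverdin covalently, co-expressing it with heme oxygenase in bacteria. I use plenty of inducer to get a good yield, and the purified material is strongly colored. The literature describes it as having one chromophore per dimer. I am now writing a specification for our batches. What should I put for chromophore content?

Your generous dose of inducer is what catches my eye. Cells can probably build the protein much faster than they make its pigment, so a strongly colored batch may still be mostly empty. A published ratio may reflect how that sample was grown, and it need not be an upper limit either.

Grow one culture as usual and another with a tenth of the inducer. Purify both and obtain denaturing intact masses by LC-MS, including the full elution of the bare chain and the form about 583 Da heavier. Divide the heavier form's deconvoluted intensity by the sum of the two. Provided they ionize alike, this is the fraction of chains loaded, and twice that is the content per dimer. A fraction above one half means some dimers hold two.

Choose your condition on loading as well as yield. Gentler induction can turn a loaded minority into a large majority, although the evidence is narrow and your protein needs its own test. Put the measured value on each batch's specification.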